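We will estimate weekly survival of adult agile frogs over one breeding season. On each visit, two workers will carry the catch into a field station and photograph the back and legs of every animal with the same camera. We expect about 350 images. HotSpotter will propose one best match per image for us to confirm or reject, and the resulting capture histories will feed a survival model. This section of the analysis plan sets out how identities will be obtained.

Missed matches can make survivors look lost. Dry restraint leaves roughly 5–20% of true matches below first place and free swimming about a fifth, whereas underwater restraint leaves almost none. Holding keeps leg markings comparable, and water most likely helps by erasing misleading skin shadows. Patterned backdrops could explain much of the dry penalty, so equally good ranks for the same frogs held dry on an identical plain backdrop would change our choice. We will photograph every frog briefly submerged in clean water over a plain surface, with one worker gently drawing its ankles back into a fixed pose.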